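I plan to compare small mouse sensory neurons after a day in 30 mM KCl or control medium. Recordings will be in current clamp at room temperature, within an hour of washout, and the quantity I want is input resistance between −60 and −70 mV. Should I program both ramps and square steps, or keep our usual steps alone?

Using only steps after that treatment resembles a known trap. An all-or-none response can persist while the machinery behind it weakens considerably. These neurons can keep firing once to a step even when they no longer fire to a ramp, probably because a sudden stimulus gets ahead of sodium channel inactivation. Someone counting only first spikes could miss the change.

The trap depends on having a spike as the readout, however, and you have none. Between −60 and −70 mV you are measuring a graded deflection. If resistance halves, the deflection for a given current halves too, so no ceiling conceals the difference.

Keep the steps alone. From −60 mV, inject small hyperpolarizing pulses that stay within your range, average several sweeps, and divide the steady voltage change by the current.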